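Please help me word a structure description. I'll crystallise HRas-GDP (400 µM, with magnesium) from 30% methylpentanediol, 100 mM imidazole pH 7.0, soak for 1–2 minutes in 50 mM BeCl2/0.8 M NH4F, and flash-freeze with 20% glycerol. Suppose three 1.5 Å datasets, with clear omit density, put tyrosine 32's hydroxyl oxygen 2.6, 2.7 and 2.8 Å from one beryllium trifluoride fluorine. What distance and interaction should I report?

Let's follow the beryllium from the soak to the map. With fluoride in sixteenfold excess, much of it starts as tetrafluoroberyllate, so could we be delivering the wrong species, or too little? Fluoride ligands exchange readily, and a GDP β-phosphate oxygen can take the fourth position to give bound trifluoride. Small ions cross a typical crystal in roughly seconds to a minute, and 50 mM provides a large reservoir. Fluoride can also sequester free magnesium, but serious loss from the site would disrupt the complex. Clear omit density argues that enough formed and survived the glycerol step.

Next, Tyr32 settles beside it and we freeze the arrangement. This residue lies in flexible switch I, so packing, methylpentanediol or cooling could favour one conformation. That matters if we claim how often the contact exists in solution, but we are describing the crystal. Cooling might shift an ordered contact by roughly a tenth of an ångström, whereas we would need over half an ångström to put this interaction in doubt.

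Finally, density becomes coordinates. At 1.5 Å, we expect an uncertainty of roughly 0.1 Å for a distance between ordered atoms, so 2.6, 2.7 and 2.8 Å agree. We won't see the hydrogen, but tyrosine is protonated near pH 7, and the negatively charged fluorine can only accept. The separation is below the van der Waals sum of about 3.0 Å and typical of an O–H···F hydrogen bond.

We can write: "In the HRas–GDP–BeF3⁻ crystal structure, the Tyr32 hydroxyl donates a hydrogen bond to one fluorine of the γ-phosphate mimic BeF3⁻, with an O···F distance of 2.7 Å (range 2.6–2.8 Å across three cryogenic datasets at 1.5 Å resolution)."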